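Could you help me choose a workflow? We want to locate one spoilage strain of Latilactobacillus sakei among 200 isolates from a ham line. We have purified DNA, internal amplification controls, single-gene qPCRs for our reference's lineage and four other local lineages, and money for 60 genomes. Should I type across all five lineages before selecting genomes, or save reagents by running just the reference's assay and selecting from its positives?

Most people would worry about inhibitors causing false negatives, but your internal controls will expose those.

My concern is that the cheaper route treats the lack of one feature as proof of a different identity. Whenever members of a group vary in the feature being detected, some drop out of the count. In fetal mouse ovaries, for example, staining for the protein TEX14 misses many young bridges between germ cells, because they have yet to acquire it.

Your equivalent would be an isolate of the spoilage strain without the assay's gene. It would never be sequenced, and you might clear the machine that harbours it. I can't say that your marker behaves this way, but it happens in Listeria monocytogenes. There, near-identical members of one clone can have or lack lmo1118, the marker for clonal complex 9, even when the reference amplifies well.

Take the first route, and drop an isolate only when it clearly belongs to another lineage. Calibrate each cycle threshold cutoff on known positives and negatives at matched DNA input, placing it just above the early cluster of true positives. Run the target assay, then take its negatives through the others, commonest first. Leave intermediate signals unassigned. Confirm the species of everything unassigned, reserve genomes for those isolates, and spend the rest on positives. If the marker is being lost, you should find close genome-wide matches whose reads lack it.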